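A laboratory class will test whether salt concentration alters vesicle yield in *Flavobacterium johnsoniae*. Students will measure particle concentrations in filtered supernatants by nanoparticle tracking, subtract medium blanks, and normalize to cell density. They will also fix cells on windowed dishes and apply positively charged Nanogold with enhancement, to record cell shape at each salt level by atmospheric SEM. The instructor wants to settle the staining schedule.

**1. When would gold labeling alone be inadequate for this organism?**

It falls short when released vesicles are to be counted in the atmospheric SEM images. Outer membranes and filaments look clear, but vesicles stay indistinct even when plentiful. Such a count needs the full modified NCMIR counterstain after the gold, which consists of osmium with ferricyanide, thiocarbohydrazide, more osmium, uranyl acetate and lead.

**2. Does that limitation affect the class's yield measurement?**

It does not, because the yield comes from nanoparticle tracking. That instrument follows light scattered by particles in the supernatant, and those samples never meet the gold. The electron micrographs only have to show cell shape, for which gold is sufficient. Few visible vesicles in a micrograph would not contradict a high tracking count.

**3. What schedule should the instructor adopt?**

The ordinary one is right. After fixation, students should label with 6 µM Nanogold for 20 minutes, rinse with double-distilled water, enhance for 10 minutes, rinse again and image in glucose solution. The class should proceed with gold alone and take its yields from the tracking data.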